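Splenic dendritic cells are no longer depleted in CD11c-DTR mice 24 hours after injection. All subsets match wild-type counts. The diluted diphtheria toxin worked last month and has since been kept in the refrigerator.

Your toxin has most likely lost activity. Dilute diphtheria toxin keeps poorly in the refrigerator, and without carrier protein some also sticks to the tube. Discard it and make a fresh dilution from a frozen stock aliquot or a new vial.

Reconstitute new toxin as the supplier directs, typically to 1 mg/ml, and store single-use aliquots at -80°C in low-binding tubes. Dilute in sterile PBS on the day, keep it on ice and inject 4 ng/g intraperitoneally, or about 100 ng per mouse. Including 0.1% low-endotoxin mouse serum albumin limits adsorption.

Before committing a cohort, give fresh toxin to two or three transgenic mice and a wild-type littermate. At 18 to 24 hours, splenic CD11c-high MHCII+ cells should be down by roughly 85 to 90%. Adding two transgenics given the old solution would confirm the cause, but is only worthwhile if you need to interpret experiments done with it.

If fresh toxin also fails, check the mice next, particularly if they come from a new litter or breeding pair. Repeat the PCR on a new biopsy and look for GFP in splenic DCs, using wild-type cells for comparison because the signal is dim. Your existing files may already answer this if that channel was free. GFP-negative DCs point to a genotyping or colony problem, whereas normal numbers of GFP-positive DCs point to the toxin or its delivery. In that case, recheck the dilution arithmetic and try a new lot. A missed injection can explain one mouse, but rarely a whole group.

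Avoid compensating with more of the old solution, since its potency is unknown, and pilot each new lot at about 2, 4 and 8 ng/g. Once depletion is working, expect DCs to start returning after two to three days. Repeated dosing can kill intact CD11c-DTR mice, so use bone marrow chimeras for longer depletion.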